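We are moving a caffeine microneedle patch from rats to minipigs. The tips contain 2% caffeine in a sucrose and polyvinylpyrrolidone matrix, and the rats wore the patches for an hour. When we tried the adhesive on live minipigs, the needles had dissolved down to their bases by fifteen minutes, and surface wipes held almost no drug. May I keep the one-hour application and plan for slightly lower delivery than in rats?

Most people would carry over the rat schedule and trim the expected dose a little, and here that is right. It fails when tips packed with poorly soluble drug hydrate so slowly in living minipig skin that they are still attached at removal. Your tips are mostly soluble matrix, and you have seen them vanish in the live animal well within the hour. Multi-day wear would gain you nothing. Keep one hour, allow modestly for poorer insertion, and measure absorption against an intravenous reference as usual.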